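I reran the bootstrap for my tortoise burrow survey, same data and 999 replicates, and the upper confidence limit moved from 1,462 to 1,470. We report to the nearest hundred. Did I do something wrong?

You did nothing wrong. The bootstrap draws different random resamples each time, and a shift of about 0.5% is normal with 999 replicates. Both limits round to 1,500, so your reported result is the same. To get an identical figure on every run, set the random seed and save it with the analysis.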